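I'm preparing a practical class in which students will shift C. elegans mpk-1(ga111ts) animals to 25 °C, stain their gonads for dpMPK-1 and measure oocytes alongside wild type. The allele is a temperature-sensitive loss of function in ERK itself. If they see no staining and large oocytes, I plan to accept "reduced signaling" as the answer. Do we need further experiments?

Reading output from staining can fail when a gene's role is being inferred. Loss of rskn-1 increases loop dpMPK-1 while suppressing activated Ras at 25 °C and enlarging weak mpk-1 oocytes at 20 °C, and reports on lip-1 point both ways. Such genes call for regional scoring and crosses into both backgrounds at both temperatures, with the crosses taking precedence.

Your allele, however, is a known loss of function in the kinase itself, and both expected observations match it. Run the class as planned and accept "reduced signaling."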